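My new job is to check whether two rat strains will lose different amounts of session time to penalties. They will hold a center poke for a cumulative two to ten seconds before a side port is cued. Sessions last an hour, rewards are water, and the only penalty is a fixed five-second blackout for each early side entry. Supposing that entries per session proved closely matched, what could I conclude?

I pause over a null result based on the last link of an action, since anything abandoned earlier escapes the tally. Rats often withdraw and return before the cue, and a comparison of impulsive action needs those incomplete responses as a main outcome, especially at long holds. These strains could well differ in them.

My question, however, concerns blackout time, which is exactly five seconds multiplied by early entries. No number of cancelled departures can change that product. Closely matched counts, with a narrow confidence interval, would mean that the strains lose similar time to penalties. I will total the entries, multiply by five and report that comparison.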